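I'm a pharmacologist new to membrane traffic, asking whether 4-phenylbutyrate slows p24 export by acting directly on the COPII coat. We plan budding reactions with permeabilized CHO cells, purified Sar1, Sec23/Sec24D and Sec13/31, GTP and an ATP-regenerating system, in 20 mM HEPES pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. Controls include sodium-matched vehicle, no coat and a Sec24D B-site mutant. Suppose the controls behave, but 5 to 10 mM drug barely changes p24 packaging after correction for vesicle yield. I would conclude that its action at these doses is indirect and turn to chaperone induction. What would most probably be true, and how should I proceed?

For a negative result to exclude direct action, the drug must have had a fair chance to occupy the coat in this reaction. Access should be easy in permeabilized cells, sodium is matched, and correcting for vesicle yield separates cargo selection from general budding. Sec24D is a reasonable isoform for p24, and the mutant would show that packaging depends on the B site. None of that shows that a small competitor can bind there under these conditions.

What would the drug be imitating? The p24 tails end in hydrophobic residues and a free carboxylate, which the B site can recognize using basic side chains and an adjacent hydrophobic pocket. Phenylbutyrate is a carboxylate attached to a hydrophobic group, so weak competition is chemically plausible. But the buffer contains 114 mM acetate, another small carboxylate, at roughly 11 to 23 times the drug concentration and far above cellular acetate levels. Even feeble acetate binding could occupy much of the site and push the drug's effective concentration beyond the tested range.

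Wouldn't acetate then abolish p24 packaging too? It need not, because oligomeric p24 presents several tails to a membrane-bound coat and gains avidity that a free drug lacks. Packaging could persist and every control could behave while the assay remained insensitive to the drug.

My best reading is that direct action would still be likely, with the buffer masking it, although acetate competition is an inference and I don't know its strength. I would hold off on chaperone induction and repeat the drug titration with chloride replacing acetate at matched ionic strength, alongside the original buffer. Glutamate and gluconate are poor substitutes because they also carry carboxylates. I would confirm that budding and B-site dependence survive the swap. Inhibition appearing in chloride would support direct action, while another flat curve would make an indirect mechanism worth pursuing.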